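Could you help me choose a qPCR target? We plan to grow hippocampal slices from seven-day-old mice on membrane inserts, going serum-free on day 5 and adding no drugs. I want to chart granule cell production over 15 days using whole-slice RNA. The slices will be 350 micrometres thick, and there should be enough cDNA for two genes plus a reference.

Any gene you pick from the literature will have earned its reputation in the animal, and you will be using it in a dish. A stage marker reports traffic through that stage only while cells turn it on and off on schedule. If new surroundings change the schedule, the total in a lysate can hold steady while the traffic dwindles.

The tempting choice here is NeuroD1, which marks differentiating progenitors in vivo. In these cultures its bulk mRNA can stay near baseline for two weeks, although granule cell production drops about 90%. Maturing cells may fail to shut it off, but that is untested. You would conclude that neurogenesis had survived.

Spend your cDNA on DCX and Hes5, which do follow the decline in untreated slices. Harvest freshly cut slices as the baseline, then sample on days 1, 3, 7 and 15, pooling four to six each time. As a rough guide, expect both to halve by day 3 and later reach 20–30% of baseline. That understates the loss of new neurons, so confirm it with BrdU/Prox1 counts in sister slices.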